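A deadline chosen for fast cases sorts by speed, even when we intend it to sort by ability. Consider a search for drug-resistant E. coli. With most antibiotics, two days is enough for resistant colonies to appear. With sulfonamides they grow so slowly that plates need about a week, and stopping on schedule misses real resistance.

**Exercise**

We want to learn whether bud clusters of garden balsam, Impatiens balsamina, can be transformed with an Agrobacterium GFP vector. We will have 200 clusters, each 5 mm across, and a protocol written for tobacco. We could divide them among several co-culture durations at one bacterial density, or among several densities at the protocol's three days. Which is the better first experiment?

**Solution**

The density series leaves an inherited stopping point untested, and a lag that outlasts it could flatten every treatment alike. Tobacco supplies the schedule here, as the ordinary antibiotics did, and balsam may be the slow exception. Uniformly poor results would then wrongly brand it untransformable. One difference matters: the colonies only need more waiting, but the clusters would need more time with live bacteria, which can overrun them.

Vary the duration. Bud clusters of the related I. walleriana transform well only after six or seven days, and barely at the customary two or three. The reason is unknown, and some plants do best at three, so balsam needs its own test.

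Assign forty clusters each to three, five, six, seven and nine days. Keep ten per dish on filter paper with about 40 µL of inoculation medium and no agar, conditions that protect I. walleriana for as long as ten days. Score fluorescence and tissue health at the same time after inoculation, and confirm the shortest near-maximal duration in a second run.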